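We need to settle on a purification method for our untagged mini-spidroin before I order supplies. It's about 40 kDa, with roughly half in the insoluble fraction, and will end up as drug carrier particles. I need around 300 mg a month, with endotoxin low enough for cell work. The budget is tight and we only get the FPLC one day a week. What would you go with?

I'd go with heat treatment and ammonium sulfate precipitation, which are cheap, scale easily and need no FPLC. This assumes your construct stays soluble when heated, as many purely repetitive spidroins do, so test a little lysate at 60, 70 and 80 °C before ordering.

1. Lyse, heat for 20 minutes at the highest temperature tolerated, and spin out the host proteins.
2. Precipitate the silk with ammonium sulfate, starting at 20 to 30% saturation, and wash the pellet.
3. Dissolve in 6 M guanidinium thiocyanate and dialyse against 10 mM Tris, pH 8.
4. Remove endotoxin with two or three rounds of 1% Triton X-114 phase separation, followed by detergent-adsorbing beads, since residual Triton harms cells.
5. Run an LAL assay with a spike control, aiming below 0.1 EU/ml in the final medium for immune cells.

Plan on two batches a month, each around 250 mg before cleanup to cover losses. Growing extra culture is usually easier than recovering the insoluble half, but 8 M urea extraction is worth trying if you fall short.

Changing route can change the particles even when gels match. If a cationic drug loads poorly, try propionic acid extraction and anion exchange without guanidine, which can give larger, more negative spheres that hold more. This may not apply to your silk, so compare zeta potential and loading on the finished spheres, as the soluble protein's charge can mislead.

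If your construct has folded terminal domains, skip the heat, acid and denaturants. Use ammonium sulfate on the soluble fraction, then ion exchange on your FPLC day. Either way, remove endotoxin before making particles, because it is much harder to shift once trapped inside.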